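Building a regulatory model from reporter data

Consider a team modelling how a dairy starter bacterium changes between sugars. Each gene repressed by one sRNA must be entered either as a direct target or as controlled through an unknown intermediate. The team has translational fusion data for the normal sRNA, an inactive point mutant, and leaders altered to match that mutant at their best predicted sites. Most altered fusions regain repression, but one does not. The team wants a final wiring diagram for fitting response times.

Leave that connection unassigned, because a false intermediate would distort the fitted kinetics. One sRNA segment can contact a message at two sites, and restoring only one may leave repression broken.

Search the leader and early coding sequence for further complements to the mutated segment, including weak and wobble-containing ones. Repair the candidates individually and together, then measure repression by both sRNAs against each fusion's own vector control. Draw a direct connection if specificity switches. If no other site exists or joint repair fails, weigh an intermediate against misfolding or misprediction.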